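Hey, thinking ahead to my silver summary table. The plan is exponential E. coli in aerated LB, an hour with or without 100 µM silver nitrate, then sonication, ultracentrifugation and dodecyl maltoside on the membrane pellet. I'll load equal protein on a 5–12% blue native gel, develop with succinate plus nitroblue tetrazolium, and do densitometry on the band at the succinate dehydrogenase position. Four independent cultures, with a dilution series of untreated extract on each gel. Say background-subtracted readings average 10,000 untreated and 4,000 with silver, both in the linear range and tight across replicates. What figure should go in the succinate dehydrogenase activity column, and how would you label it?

Put 40% for silver, with untreated set to 100%, and label the column "In-gel succinate dehydrogenase activity (% of untreated)". That is 4,000 divided by 10,000, or a 60% decrease. Normalise each silver sample to its matched control on the same gel, then report the mean and standard deviation for the four cultures.

The simple ratio works because you have subtracted background, loaded equal protein and stayed within the linear range. Your dilution series should give the same answer, with the silver band matching about 0.4 of a full untreated load.

Other membrane enzymes can reduce nitroblue tetrazolium, so I did consider whether the band could belong to one of them. It would have to migrate at the same position and also obtain electrons when succinate is the only substrate supplied. The NADH, lactate and formate dehydrogenases won't have their substrates, since soluble metabolites are left behind during membrane isolation and electrophoresis. Fumarate reductase can oxidise succinate, but it is mainly made anaerobically and should be scarce in aerated exponential cultures. None of these could plausibly account for losing 60% of the band, so I'm comfortable with the assignment.

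The figure is activity per unit of solubilised membrane protein, so it covers both less assembled enzyme and less activity per enzyme. A suitable footnote would be: "Activity was measured by densitometry of succinate/nitroblue tetrazolium staining after blue native PAGE, with equal membrane protein loaded. Cells received 100 µM silver nitrate for 1 h in LB. Values are mean ± SD of four independent cultures."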